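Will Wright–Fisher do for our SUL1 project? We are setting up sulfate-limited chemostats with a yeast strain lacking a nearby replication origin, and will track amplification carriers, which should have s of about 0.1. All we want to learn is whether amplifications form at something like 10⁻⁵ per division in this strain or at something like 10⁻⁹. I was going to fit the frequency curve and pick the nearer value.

Yes, it will. You would need to model nutrient use and washout explicitly if you wanted the rate within, say, twofold. With selection as strong as yours, Wright–Fisher reads about three to five times high on simulated chemostat sweeps, although its s is sound. But your candidates are four log units apart, and a fivefold error is only 0.7 of a log unit. It would take a hundredfold error to carry either candidate to the halfway mark.

So do the normal analysis. Multiply elapsed hours by D/ln(2), with D as the hourly dilution rate, to get generations. Enter your effective population size, allow for other beneficial mutants, and estimate s and the amplification rate together. Use a prior that is flat in log rate and reaches comfortably beyond both candidates. Make sure the fitted curves track your sweep, then compare the posterior with 10⁻⁷.

Run your Wright–Fisher fit, and report "nearer 10⁻⁵" if it falls clearly above that mark and "nearer 10⁻⁹" if clearly below.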